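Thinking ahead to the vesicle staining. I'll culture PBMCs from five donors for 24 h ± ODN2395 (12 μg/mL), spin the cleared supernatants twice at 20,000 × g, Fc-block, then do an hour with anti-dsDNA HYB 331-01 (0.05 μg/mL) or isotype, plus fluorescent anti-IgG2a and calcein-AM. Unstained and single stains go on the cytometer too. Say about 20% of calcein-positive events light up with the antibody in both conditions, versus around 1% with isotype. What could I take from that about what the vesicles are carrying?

I picture a vesicle budding off and then drifting for hours in warm medium, among PBMCs of which some are dying and shedding chromatin. It could leave its cell with DNA attached, arise as an apoptotic bleb, or pick up DNA while waiting or being packed into a pellet. Some death is normal over 24 hours, so all three routes are plausible. That limits what I can say about origin, although in each case the vesicle really does bear DNA when measured.

During staining, it retains calcein only if its membrane is sealed, and a membrane that holds a small dye will exclude an antibody. The signal therefore comes from its outside. Could the antibody just be sticking? With Fc blocking, only 0.05 μg/mL of primary and an isotype at 1% with the same secondary, nonspecific binding falls far short of explaining 20%. At that low concentration, I would sooner expect weakly coated vesicles to be missed.

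In the treated well, the vesicle also meets abundant ODN2395, a sticky phosphorothioate oligonucleotide whose palindrome can form duplexes. It might coat the surface or compete for antibody. However, the two spins remove most free oligonucleotide, and the untreated vesicles reach 20% without ever meeting it, so it cannot explain the shared signal.

I would take it that about a fifth of the detectable calcein-positive vesicles carry antibody-accessible dsDNA on their surface, and that ODN2395 does not appreciably change that fraction. This says nothing about DNA inside them or about deliberate loading, and the number of DNA-bearing vesicles could still rise if total release rises, so I would also compare absolute counts and staining intensity. DNase treatment without detergent would be a useful confirmation, and should reduce the antibody signal while sparing calcein.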